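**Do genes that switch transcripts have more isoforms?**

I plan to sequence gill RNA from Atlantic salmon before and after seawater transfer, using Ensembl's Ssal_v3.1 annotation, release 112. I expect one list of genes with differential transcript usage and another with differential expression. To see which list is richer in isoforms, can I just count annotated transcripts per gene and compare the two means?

**Best answer**

Those counts come from an automated pipeline that builds transcript models from evidence and decides which to keep. In your release they stop at ten per gene, possibly through a technical cap, though limited evidence or strict filtering could also explain it. A mean treats each ten as exact when it should be read as "ten or more".

Start by tabulating distinct transcripts per gene in the complete, unfiltered GTF, so you can see the ceiling. Then calculate the fraction of each list sitting at ten.

Give each list a background of genes that passed the same filters and could have been significant. Usage testing requires two isoforms and expression testing does not, which alone could make your first list look richer.

The comparison I would try first is a permutation Wilcoxon test, shuffling list and background labels within expression strata, with all tens tied at the top. Rerun it without those genes to see whether the answer depends on them.

For the figure, keep them in, label the last bin "10 or more", and print each list's fraction above it.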